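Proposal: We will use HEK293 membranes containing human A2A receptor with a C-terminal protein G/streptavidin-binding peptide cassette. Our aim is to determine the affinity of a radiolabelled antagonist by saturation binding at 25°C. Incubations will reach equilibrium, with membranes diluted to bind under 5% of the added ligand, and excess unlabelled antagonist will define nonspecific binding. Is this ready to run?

Review: The customary worry is ligand depletion, but binding under 5% makes that negligible.

I paused longer over the modified protein standing in for the native one. An appendage can block a molecule's contacts or create new ones. In yeast, one mutant reportedly worsens defects in finishing mitosis when tagged, yet relieves them untagged, for unknown reasons.

To mislead you, however, the appendage must disturb the property you measure. This cassette makes agonist about 20-fold less potent at raising cAMP, probably by hindering Gs coupling, whereas the N-terminal version signals normally. Your cells may well have that defect, but antagonist affinity is unchanged by the cassette, and that is all you ask for.

Go ahead with the present construct. Span concentrations on both sides of the expected Kd, subtract nonspecific binding and fit the saturation curve as usual.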